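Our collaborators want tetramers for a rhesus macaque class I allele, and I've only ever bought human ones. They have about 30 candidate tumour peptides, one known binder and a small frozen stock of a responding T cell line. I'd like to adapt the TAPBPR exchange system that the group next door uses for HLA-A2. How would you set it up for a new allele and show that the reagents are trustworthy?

Start by testing whether TAPBPR works on this allele, using your known binder. Its activity varies greatly between allotypes, so success with HLA-A2 may not transfer. Allow six to eight weeks once you have constructs, and check the NIH Tetramer Core Facility first, as it supplies several macaque alleles.

- Make a reference. Refold the BirA-tagged heavy chain ectodomain with beta-2 microglobulin (human usually works) and the known binder, then biotinylate and purify by gel filtration. Aim for over 90% biotinylation by streptavidin gel shift.
- Make an exchangeable stock. Refold with two or three weakened versions of the binder, such as an N-terminal truncation or anchor substitutions. Choose one that purifies well but melts clearly below the reference. Ideally, the T cells should not recognise it.
- Pilot the exchange. Try 5 to 10 µM MHC with a 20- to 50-fold excess of the binder and no TAPBPR, one tenth equimolar or equimolar TAPBPR. Compare two hours at room temperature with an additional night at 4°C. Follow loading by nanoDSF, including no-peptide and nonbinder controls, and confirm by mass spectrometry. You don't need a stable empty complex if catalytic exchange works.
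- Assemble the tetramers. Add streptavidin-PE in portions to reach four MHC per streptavidin, block with biotin and wash on a 100 kDa filter. Check by SDS-PAGE that TAPBPR, near 48 kDa, has gone. Bound chaperone survives washing and weakens staining, and your allele may release it more slowly than HLA-A2, so load overnight unless the shorter incubation also clears the band.
- Validate on cells. Titrate exchanged and refolded tetramers side by side, looking for the same positive fraction and curves within about two- to threefold. Mock-exchanged and irrelevant-peptide tetramers should be negative, as should unrelated macaque CD8 cells.

Expand and rebank the T cell line first, and save it until the biochemistry works. It validates the process only, so check all 30 candidates individually by nanoDSF. Confirm hits with two-colour staining and a peptide stimulation assay, and gate on CD3-positive cells because macaque NK cells express CD8 and can bind tetramers through KIRs.

If TAPBPR does little, try UV-cleavable peptide exchange, or simply refold the best candidates individually.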